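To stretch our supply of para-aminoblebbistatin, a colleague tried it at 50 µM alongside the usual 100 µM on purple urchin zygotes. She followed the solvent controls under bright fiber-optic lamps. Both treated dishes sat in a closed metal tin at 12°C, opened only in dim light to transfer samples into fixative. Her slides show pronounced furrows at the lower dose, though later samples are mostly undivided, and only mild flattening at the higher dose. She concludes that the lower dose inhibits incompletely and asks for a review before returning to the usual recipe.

Her conclusion is sound. Unexpected furrows in this drug can have another cause when living, treated embryos have been under intense white light, which can release the block in about 5–7 minutes. Here the lamps shone only on solvent controls. The treated dishes were in a closed tin and were sampled in dim light, so the difference between them can be read as an ordinary effect of concentration.

The shapes also fit that reading. At 50 µM, embryos can furrow substantially even though most ultimately fail to divide. At 100 µM, slight flattening or elongation is expected some 20–30 minutes after controls cleave and is compatible with a good arrest.

She can finish the analysis in the usual way.

1. Code the existing slides so that the scorer does not know the dose.
2. Classify each embryo as round, mildly deformed, deeply furrowed or fully divided. Keeping the last two categories apart prevents a temporary furrow from being counted as successful cytokinesis.
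3. Count nuclei in the later samples. Two nuclei in one cell indicate that mitosis proceeded while cleavage failed.
4. Calculate the proportion in each category for each dose and sampling time, using all scorable fertilized embryos as the denominator.
5. Compare doses at matching times, and report the counts as coming from a single batch.

For future arrests, she should go back to 100 µM, adding stock to calcium-free seawater with rapid vortexing and starting treatment about an hour before cleavage. The lower concentration would save reagent, but it would give her partly constricted cells when she needs embryos held before substantial ingression.

Nothing in her handling calls for a repeat with different lighting or for a lamp exposure series. The slides she already has answer her practical question, and she can proceed with the usual recipe.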